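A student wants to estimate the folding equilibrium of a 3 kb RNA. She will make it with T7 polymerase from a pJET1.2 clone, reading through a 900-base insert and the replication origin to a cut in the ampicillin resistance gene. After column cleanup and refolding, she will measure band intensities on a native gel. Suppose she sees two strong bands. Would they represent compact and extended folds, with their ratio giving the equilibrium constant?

T7 transcription across a plasmid replication origin can produce two lengths of RNA, the run-off and a shorter one ending inside the origin. On a pJET1.2 derivative cut beyond the origin and transcribed at 37 °C, the shorter RNA makes up roughly half of the transcripts.

**Question 1. What would her two bands mean?**

They could well be two different molecules. A native gel separates by both size and shape, so a shorter RNA can pass for a compact fold. An equilibrium constant calculated from that ratio would say nothing about folding. Neither a complete digest nor a map free of annotated terminators guarantees a single length.

**Question 2. How can she tell whether the origin is involved?**

She should follow the map from the promoter in the direction of transcription and note the distances to both edges of the origin. She then cuts three separate samples of plasmid, one just before the origin and two at different sites beyond it. She transcribes them side by side, treats them with DNase, and runs the RNA on a denaturing gel with a ladder. Three findings together point to the origin: both longer templates give the same short band, its size puts the end inside the origin, and the early cut replaces it with a slightly shorter run-off band.

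**Question 3. If the origin is responsible, how should she prepare RNA for the folding measurement?**

If the sequence she cares about fits before the origin, she should end the template ahead of its near edge with a restriction cut or reverse primer. If she needs all 3 kb, she should first try extra insert DNA in place of backbone, or an origin-free template. That RNA needs a denaturing gel too, because new DNA may carry its own stops. If redesign is impossible, she should gel-purify the full-length RNA. Once she has one length, she can refold it and repeat the native gel.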